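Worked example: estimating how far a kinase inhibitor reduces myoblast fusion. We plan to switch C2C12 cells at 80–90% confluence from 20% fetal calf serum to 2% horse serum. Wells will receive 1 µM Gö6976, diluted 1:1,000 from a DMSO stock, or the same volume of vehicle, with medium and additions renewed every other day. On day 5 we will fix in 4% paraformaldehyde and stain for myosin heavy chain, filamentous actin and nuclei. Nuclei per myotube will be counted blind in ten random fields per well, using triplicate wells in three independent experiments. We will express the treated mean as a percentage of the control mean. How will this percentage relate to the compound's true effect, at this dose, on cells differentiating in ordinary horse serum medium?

The solvent deserves a look first, since your cells will sit in it for five days and ordinary medium has none. A 1:1,000 dilution gives 0.1% DMSO, about 14 mM, whereas marked suppression of myogenesis generally takes roughly 1–2%. Replacing the medium keeps it from accumulating, and both arms receive the same amount. Even if it lowered your readout by 10% in each, eight versus four nuclei would become 7.2 versus 3.6, still 50%. To distort the ratio, DMSO would have to change the cells' sensitivity to Gö6976 substantially, which is unlikely at this concentration.

Could the inhibitor run out between feeds? Each millilitre supplies 1 nmol, against roughly picomoles of target kinase in a few hundred thousand cells, so target binding will not deplete it. The serum contributes roughly 10 µM albumin, which may bind some compound, but that is part of how this dose behaves in the medium you care about. The same goes for modest losses over 48 hours, and you replenish on days 2 and 4, as fusion proceeds.

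The count also has a floor, because a myotube must contain at least two or three nuclei, depending on your definition. If controls average roughly ten, the ratio cannot fall below 20–30%. This matters mainly when fusion is nearly abolished, which would be obvious from the scarcity of myotubes. By day 5, controls should be far enough above the floor to resolve partial inhibition.

Your percentage should therefore be about right as an estimate of the effect of 1 µM Gö6976 on nuclei per myotube in ordinary horse serum medium, with no appreciable solvent bias. A treated mean at 60% of control can be read as about a 40% reduction, and you can run the plan as written.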